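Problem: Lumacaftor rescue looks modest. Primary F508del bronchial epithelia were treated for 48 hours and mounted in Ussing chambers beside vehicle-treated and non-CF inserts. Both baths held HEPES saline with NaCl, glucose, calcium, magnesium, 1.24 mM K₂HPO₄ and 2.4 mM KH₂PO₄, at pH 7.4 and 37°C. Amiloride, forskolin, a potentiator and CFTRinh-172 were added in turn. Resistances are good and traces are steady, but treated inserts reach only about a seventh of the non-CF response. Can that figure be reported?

The usual approach is to express corrected current as a percentage of wild-type, and its weakness appears when the recording saline lacks phosphate. Corrector-rescued F508del current then falls severalfold while wild-type current holds, so the percentage understates rescue. The benefit of phosphate is also lost if apical sodium is removed.

These baths contained about 3.6 mM phosphate, with sodium on both sides. That source of error is absent, so analyze the recordings as usual.

1. For each insert, take I as the stimulated plateau minus the current remaining after CFTRinh-172.
2. Average replicate inserts within each donor and treatment.
3. Calculate 100 × I(corrected)/I(wild-type).
4. Calculate the same percentage for vehicle and show it alongside, so that readers can see how much the drug added.
5. State the bath composition, treatment time and potentiator.

If this calculation gives about a seventh, report it with its uncertainty. Partial rescue is ordinary for lumacaftor, and there is no reason here to change the saline, repeat the recordings or adjust the value upward.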